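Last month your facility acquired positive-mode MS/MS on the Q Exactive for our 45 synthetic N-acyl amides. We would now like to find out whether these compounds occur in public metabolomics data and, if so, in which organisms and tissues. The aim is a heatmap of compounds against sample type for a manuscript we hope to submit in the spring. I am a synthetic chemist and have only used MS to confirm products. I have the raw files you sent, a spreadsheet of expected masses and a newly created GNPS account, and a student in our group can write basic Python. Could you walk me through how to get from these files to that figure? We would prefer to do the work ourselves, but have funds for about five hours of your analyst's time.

You can do this yourselves by extracting one reference spectrum per compound, searching public data with fast MASST, rescoring the matches, and joining them to ReDU sample annotations. Take three compounds all the way through first.

- Convert the raw files to mzML in ProteoWizard MSConvert, with vendor peak picking.
- In MZmine, find each [M+H]+ within 10 ppm and export a clean MS/MS spectrum as MGF, keeping four decimal places.
- Search at fasst.gnps2.org, starting with 0.02 Da precursor and fragment tolerances, cosine 0.7 and analog search off. Your student can then script all 45 through its API.
- Rescore every hit, since the search compares simplified spectra and can greatly overcount lipids dominated by a few shared fragments. Fetch each raw spectrum by its identifier (USI) from the GNPS spectrum resolver, recompute the cosine on unfiltered peaks (CosineGreedy in Python's matchms, 0.02 Da), and keep only those above 0.7. Record the fraction surviving per compound.
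- Require at least three matching peaks to start, inspect borderline mirror plots (your spectrum against the match), and flag compounds common in blanks. Review sparse spectra individually.
- Join to ReDU by dataset accession and file path, counting each file once per compound. Many will lack annotations.
- Plot in seaborn the percentage of searchable files matched per organism and tissue, so heavily studied samples don't dominate.

I would spend two analyst hours checking your spectra before the full search, two reviewing the rescoring and doubtful matches and one on the methods text.

Report matches as putative, since MS/MS rarely distinguishes chain branching or double bond position, and an empty cell does not prove absence. For any central claim, request a biological extract now to test coelution with your standard.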